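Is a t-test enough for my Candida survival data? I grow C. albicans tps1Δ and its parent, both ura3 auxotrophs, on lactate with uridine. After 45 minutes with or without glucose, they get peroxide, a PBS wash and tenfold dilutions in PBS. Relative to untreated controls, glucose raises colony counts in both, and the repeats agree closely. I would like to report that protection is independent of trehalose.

Test your wash and dilution buffer before running any statistics. Split each strain and treatment among PBS, fresh medium and 1 M sorbitol, wait 20 minutes or your longest handling time, plate, and divide each count by the medium count.

Lactate-grown tps1Δ cells lose viability in PBS, probably from hypoosmotic shock. Your untreated control removes that loss only if treated cells lose the same fraction. Glucose or peroxide injury could change the fraction, giving a consistent bias that passes a t-test.

Unless sorbitol recovers poorly, redo the assay with it in every wash and dilution for both strains. Switch to marker-matched prototrophs, since trehalose is made from UDP-glucose and uridine auxotrophy could interfere. Lower the mutant's peroxide dose until a rise or fall is measurable, then compare with and without glucose at that dose. Measure trehalose before and after the challenge too.

With these changes, expect glucose to stop protecting the mutant. How much of that is due to the diluent alone is unsettled, so include your recovery test in the report.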